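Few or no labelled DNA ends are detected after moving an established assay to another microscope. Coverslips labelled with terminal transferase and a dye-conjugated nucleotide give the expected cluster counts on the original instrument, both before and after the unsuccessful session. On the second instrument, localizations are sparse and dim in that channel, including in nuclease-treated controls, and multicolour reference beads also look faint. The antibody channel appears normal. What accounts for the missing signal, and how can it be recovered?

The fault is almost certainly in that channel's light path on the second microscope. The coverslips still work on the original, and faint beads implicate the optics independently of labelling or blinking buffer.

My first suspect is a filter or dichroic that doesn't suit the dye. Compare the installed parts and laser line with the dye's spectra and the original setup, checking that the software really selects the intended filter and that no splitter or extra filter is in the way. Fit the matching set if they differ.

Next is weak excitation from a failing laser, poor fibre coupling, an attenuator or a wrong illumination angle. Measure power at the objective on both instruments, allowing for illuminated area, since dSTORM usually needs about 1 to 5 kW/cm². Low power calls for checking settings and having the facility realign that line. Normal power with dim beads points to the emission path, unless the beads recover in straight epifluorescence, in which case adjust the TIRF angle.

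If both check out, compare that channel's exposure, gain and focus offset. Lowering the localization threshold will mostly add noise.

Use the beads to confirm the repair, then image a nuclease control in fresh buffer and compare photons per localization. Until those roughly match, keep acquiring on the original instrument, or switch to a dye suited to a working channel.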